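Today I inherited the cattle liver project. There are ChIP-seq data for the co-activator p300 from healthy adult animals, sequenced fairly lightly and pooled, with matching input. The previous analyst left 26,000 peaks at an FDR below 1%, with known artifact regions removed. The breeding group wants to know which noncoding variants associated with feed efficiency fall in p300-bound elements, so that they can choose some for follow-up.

I could intersect variants with peaks this afternoon, but that would treat 1% FDR as meaning 99% bound. It only describes enrichment over input under a statistical model. Since p300 occupies open DNA, I distrust calls in closed chromatin, and they could make up a quarter of this list or more. They would be mostly distal and mostly unconfirmable, yet each would look like an enhancer harboring a variant.

So I first need DNase-sensitive regions from bovine liver or primary hepatocytes, or failing that, ATAC-seq. I'll cut each peak down to its top 250 bp, require direct overlap with that map, and look up variants only in what remains. Everything else goes in a separate file, as I will be discarding a few real elements.

Is the map suitable? Overlap should greatly exceed that of 1,000 size-matched random sets sampled from input read positions. Very heavy losses would make me doubt the map or the antibody.

This approach has had little direct validation, so I'll request qPCR from two new ChIPs on a dozen random sites each from retained peaks, removed peaks, and peakless open regions. If removed sites often reach twofold over negative controls, I'll rethink.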